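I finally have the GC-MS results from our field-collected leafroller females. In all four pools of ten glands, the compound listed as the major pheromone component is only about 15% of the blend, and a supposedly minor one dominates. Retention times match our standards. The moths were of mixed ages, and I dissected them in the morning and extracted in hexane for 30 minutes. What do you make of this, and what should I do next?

Four agreeing pools suggest the ratio is real for these extracts, and my first suspicion is that your moths differ from the published ones, either as a local pheromone race or a lookalike species. Your extraction is standard. Morning dissection and mixed ages usually affect amount more than ratio, although they can shift both.

First rule out an analytical error, which is quickest. Compare full spectra across the dominant peak, and inject a known mixture of standards to check response and labelling. Rerun the extracts on both polar and nonpolar columns, since isomers can coelute and give nearly identical spectra. A DMDS derivative will locate the double bond in a monoene. If the dominant compound is the alcohol corresponding to the expected acetate, it may be a stored precursor that is barely released.

Next, confirm the species by genitalia and COI barcoding, using the bodies if you kept them. Rear females from field larvae and extract 15 to 20 individually with an internal standard, as virgins two to three days old, while they call early in the dark period. Single glands reveal mixed types that pools conceal. If the ratio persists, collect volatiles from calling females.

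The deciding test is field trapping with your ratio, the published one, an intermediate and a blank, in at least five randomised blocks. An established lure can be a poor match for a local population, so also try your blend without the listed major component, keeping the other amounts constant. It may still be essential at 15%, and omitting it will tell you. Keep the males for identification.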